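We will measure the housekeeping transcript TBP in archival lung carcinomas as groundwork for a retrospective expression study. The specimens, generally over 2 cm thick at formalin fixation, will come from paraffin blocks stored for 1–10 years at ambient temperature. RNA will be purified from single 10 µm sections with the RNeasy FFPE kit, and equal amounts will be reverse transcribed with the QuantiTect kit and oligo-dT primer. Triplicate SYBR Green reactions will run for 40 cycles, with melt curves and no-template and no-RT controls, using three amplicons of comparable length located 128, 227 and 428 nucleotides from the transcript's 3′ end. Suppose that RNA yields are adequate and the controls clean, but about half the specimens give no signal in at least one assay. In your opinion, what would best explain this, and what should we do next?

Let's start with what produces a signal. We need an unbroken, copyable stretch of RNA from the poly(A) tail through the whole amplicon. Formalin modifies bases, including the tail's adenines, ambient storage fragments RNA, and thick specimens can autolyse before fixative reaches their centres. Broken RNA still counts towards yield, so equal input does not mean equal usable template.

Could TBP really be absent? That is implausible for a general transcription factor in half our tumours, and it should silence all three assays together. Inhibitors should also affect all three broadly. Interrupted cDNA instead predicts worsening signal with distance. If surviving stretches averaged roughly 100 nucleotides, the 428 site would have about twentyfold less template than the 128 site, enough to lose a modestly expressed transcript.

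Our best explanation is therefore damaged RNA combined with oligo-dT priming. We should see most failures at 428, fewest at 128, and more in older blocks. Let's check that pattern, then reverse transcribe the same RNA with random or gene-specific primers, using amplicons of roughly 60–100 bases. Recovery of the upstream assays would confirm the explanation. We should adopt that priming for the study and treat persistent failures as inadequate RNA, never as zero expression.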